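A hasty reader of a Pichia colony blot might decide that methanol has no effect on the methanol-inducible AOX1 promoter, since a strong secretor can stain equally darkly without it. More probably, slight uninduced expression accumulates on the membrane and saturates the stain. When a supposed zero retains some activity, an influential factor can appear irrelevant.

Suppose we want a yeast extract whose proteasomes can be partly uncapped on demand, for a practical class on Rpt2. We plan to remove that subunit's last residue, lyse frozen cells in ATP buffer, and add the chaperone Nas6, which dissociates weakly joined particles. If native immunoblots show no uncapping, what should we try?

This design also trusts a nominal off state, and a small remainder may be all that the readout needs. The shortened tail corresponds to the uninduced promoter, and the persistent 26S band to the dark patch. Here the remainder would be binding, possibly through the retained tyrosine, so shortening blot development would not help. We might abandon Rpt2 in the belief that its tail holds nothing.

Rebuild the strain without all three residues of the tail's HbYX docking motif. Although a single-residue deletion makes Rpt3 and Rpt5 mutants sensitive to Nas6, Rpt2 requires the full deletion, which still supplies enough 26S. Pilot 0, 0.1 and 1 µM Nas6 in 1 mM ATP and 5 mM magnesium chloride. Expect less uncapping than with the other two tails, and try up to 10 µM, which wild type tolerates.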